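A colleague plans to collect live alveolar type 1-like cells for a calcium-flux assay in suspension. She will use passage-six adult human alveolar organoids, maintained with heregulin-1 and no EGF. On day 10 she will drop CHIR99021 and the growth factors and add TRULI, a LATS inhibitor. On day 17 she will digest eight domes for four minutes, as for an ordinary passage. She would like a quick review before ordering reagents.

I wouldn't drop anything. TRULI induces AGER in complete medium and the organoids go on growing, whereas her recipe leaves them small and vacuolated. My money is on withdrawal as the cause of that sickly look. She should expect a mixture, with mostly transitional cells in the tube. I suspect that four minutes will be too short in either medium, so she should keep checking for up to half an hour. Use complete medium, with 10 µM TRULI as a first try, and count live AGER-positive cells before settling on eight domes.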